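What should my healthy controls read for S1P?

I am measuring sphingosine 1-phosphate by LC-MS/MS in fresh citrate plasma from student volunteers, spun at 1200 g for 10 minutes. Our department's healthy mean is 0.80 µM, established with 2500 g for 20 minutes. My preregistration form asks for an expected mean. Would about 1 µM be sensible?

Don't adjust upward just because you spin more gently. Your setting can already remove most S1P-rich platelets, while 20 minutes at 2000 g or above can lift S1P slightly, possibly by squeezing red cells.

Get platelet counts for both preparations first, because identical settings perform differently across labs and nobody knows why. Only with removal confirmed should you guess lower, provisionally 0.9 × 0.80 = 0.72 µM. Evidence for the rise is mixed, so divide each volunteer's draw between the spins and replace 0.9 with exp(mean(ln(yours/department's))).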